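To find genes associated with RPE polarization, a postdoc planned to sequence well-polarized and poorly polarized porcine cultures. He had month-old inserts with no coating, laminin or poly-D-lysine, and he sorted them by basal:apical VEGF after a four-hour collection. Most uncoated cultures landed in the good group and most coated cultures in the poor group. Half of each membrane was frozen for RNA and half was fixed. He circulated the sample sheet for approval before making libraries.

The libraries should wait until the group labels are checked. A short VEGF collection can make polarized cells on coated inserts look unpolarized or inverted. His groups largely follow coating, so the sequencing could return genes that respond to substrate and present them as polarity genes.

The fixed halves can settle this. He should prepare 10 µm frozen cross-sections, label BEST1 and nuclei, and acquire images at roughly 63×. Each culture's index is its basolateral summed intensity per signal area over its apical summed intensity per signal area. Cultures scoring above one have the expected orientation and should not be called poorly polarized on VEGF alone.

He should then compare mean indices for the three surfaces across donors. If all show basolateral enrichment and differ by no more than donors do, he has no demonstrated polarity contrast between surfaces, although he could reframe the project around coatings. If real differences emerge, he should rebuild the sheet from the index and account for donor and coating in the analysis. VEGF belongs in a supporting column.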